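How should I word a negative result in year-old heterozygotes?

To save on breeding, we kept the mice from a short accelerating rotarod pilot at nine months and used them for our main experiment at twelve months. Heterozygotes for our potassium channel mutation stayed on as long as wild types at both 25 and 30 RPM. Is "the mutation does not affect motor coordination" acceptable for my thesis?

Most people would write that, but it assumes similar latencies mean similar coordination. Your pilot was also a lesson in staying on the rod. Even when both groups get the same lesson, impaired mice may improve more and draw level at demanding speeds. Changing protocol and waiting three months may not undo that.

Write: "Latencies did not differ detectably in mice previously tested on an accelerating rod; a deficit compensated by practice remains possible." Give the earlier trial counts and ages.

To claim more, test year-old littermates that missed the pilot. If there are none, try an unfamiliar, difficult task such as rapid rod reversals, and repeat your usual test that week to account for ageing. Inspect trials and sexes separately before averaging. Impairment restricted to the untrained mice or new task suggests compensation, while normal performance there strengthens your original sentence.

The evidence for such masking is slim, and reversals mix novelty with difficulty. You could check directly by randomising littermates to training or none and estimating its interaction with genotype at one age.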